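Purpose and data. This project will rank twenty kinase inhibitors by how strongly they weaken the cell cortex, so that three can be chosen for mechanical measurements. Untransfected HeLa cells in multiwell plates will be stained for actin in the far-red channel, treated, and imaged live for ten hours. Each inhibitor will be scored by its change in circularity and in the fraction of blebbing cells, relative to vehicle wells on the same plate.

The ranking is meaningful only if staining leaves the cortex close to normal. We will not use SiR-actin, which stabilises filaments and can itself cause HeLa blebbing and aggregates at 100 nM over six hours, or blebbing within an hour alongside verapamil. Subtracting vehicle values would not reliably correct this, because an inhibitor might amplify or suppress the stain's effect.

All screening wells will receive SiR-XActin, a far weaker binder that labels evenly, two hours before treatment at 37°C. The starting dose will be 1 µM, with no verapamil and no wash. Inhibitor solutions will contain the same probe concentration, since the label leaves cells rapidly.

Published support is limited to the developers' work, and the circularity bias has not been quantified. A twelve-hour pilot will therefore compare 0.5 and 1 µM with solvent alone, scoring circularity and blebbing in transmitted light. We will adopt the lowest dose that outlines most cells, provided that shape matches controls and no aggregates or thickened fibres appear. Brief polar blebs in anaphase will count as normal.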